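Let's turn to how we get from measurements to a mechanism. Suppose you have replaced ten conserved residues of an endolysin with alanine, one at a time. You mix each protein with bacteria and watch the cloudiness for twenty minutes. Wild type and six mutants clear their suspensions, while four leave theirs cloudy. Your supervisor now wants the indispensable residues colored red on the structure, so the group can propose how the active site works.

Lysis often follows a sigmoid, with a quiet period before the collapse, and mutations can stretch that period past an hour. Perhaps wall damage has to accumulate, though that is unproven. Such a mutant may eventually kill nearly as well as wild type. Color those four residues now, and you could build your mechanism around something dispensable.

So first, watch equal enzyme concentrations for at least three hours, alongside untreated cells. That duration is only a rule of thumb from one enzyme, so keep going if the curves haven't bottomed out.

Correct for the untreated cells' decay and fit the optical density to A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 is the top, A2 the bottom, t0 the halfway time, and τ the spread. Now color two structures, one by lag, t0 − 2τ, and another by maximal rate, (A1 − A2)/(4τ).

Count survivors against matched controls at one and three hours, too. If killing catches up, that residue is unnecessary for lysis, however much it helps. If nothing happens, you have a candidate, at that dose and duration.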